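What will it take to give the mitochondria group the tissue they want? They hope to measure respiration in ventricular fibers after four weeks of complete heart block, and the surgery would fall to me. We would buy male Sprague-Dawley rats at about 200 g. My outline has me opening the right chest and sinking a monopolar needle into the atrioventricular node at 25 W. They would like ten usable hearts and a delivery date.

Each usable heart means a rat that both survives and stays blocked, so the electrode comes before the calendar. In males of this strain and weight, an embedded needle at 20–25 W often sticks and causes a fatal bleed. I don't need to penetrate at all. A blunt tip on the surface leaves most of these rats blocked at four weeks, although I should allow for losing about a tenth.

I'll take straight iron wire, 0.8 mm wide and 3 cm long, polish its end round, and fix it to the monopolar pencil with insulating tape. A 2.0 mm tip is out, because it usually touches the aorta and causes lethal bleeding too. On fresh cadaver hearts, I'll try both needle and wire at our settings, looking for sticking, tears and room beside the aorta.

For surgery I need anesthesia, ventilation, analgesia and a return electrode on the back. I'll enter the right chest between ribs three and four, move the right auricle aside with a sterile swab, and find the fat pad between auricle and aortic root. The tip rests between pad and aorta, neither piercing muscle nor touching the vessel. Then I'll apply 25 W for 3 seconds in coagulation mode.

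The electrocardiogram should show P waves unrelated to a slow, regular ventricular beat. If conduction persists after a minute, I get one repeat only. I'll watch each rat closely for two hours and record for five minutes at weeks one, two and four, so that only hearts with lasting block reach the respirometer.

Labs don't all get the same outcome, and some manage well with needles, so I need our own figures. I'll request approval for a small surface-tip pilot, count first-hour bleeding deaths and four-week block against every rat operated on, and set the order and delivery date from that yield.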